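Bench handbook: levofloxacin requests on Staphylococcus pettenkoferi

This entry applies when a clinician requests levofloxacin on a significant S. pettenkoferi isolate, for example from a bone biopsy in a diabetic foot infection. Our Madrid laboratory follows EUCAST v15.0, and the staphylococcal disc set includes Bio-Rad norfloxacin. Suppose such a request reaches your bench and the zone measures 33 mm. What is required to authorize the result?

Your first instinct will be to authorize from the disc, since 33 mm is far beyond the 17 mm cutoff. For this species, wait for a levofloxacin minimum inhibitory concentration (MIC). The screen is right for most isolates, but levofloxacin-resistant S. pettenkoferi can pass it.

1. Confirm the species by MALDI-TOF. This procedure is specific to S. pettenkoferi, and other staphylococci stay on standard screening guidance.
2. Hold the levofloxacin result and order the MIC, whatever the zone. This is the essential step, because direct measurement finds the resistance that the disc lets through.
3. Subculture twice on trypticase soy agar with 5% sheep blood at 37°C for 48 hours. This provides fresh, pure growth for testing.
4. Prepare a 0.5 McFarland suspension in 0.9% NaCl. Inoculum affects the readings, so it must be standardized.
5. Set up levofloxacin broth microdilution alongside a norfloxacin disc on Mueller-Hinton agar. Running them together makes the results directly comparable.
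6. Record the actual diameter. Zones near 36 mm are usual, and a pass in the low to mid 20s is a warning that a bare "pass" would conceal. Size is not validated for deciding who needs an MIC, so 33 mm earns no exemption.
7. Interpret the MIC, since it determines the category. Above 1 mg/L is resistant. Above 0.001 up to 1 mg/L is susceptible at increased exposure.
8. If the screen passes and the MIC is resistant, recheck with a levofloxacin gradient strip. It gives a second reading with the drug being reported.
9. Test ciprofloxacin or moxifloxacin directly if either is requested. The screen's reliability for those drugs in this species is unsettled.

For the biopsy isolate, mark levofloxacin as pending, start the subcultures today, and authorize the category given by the MIC.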